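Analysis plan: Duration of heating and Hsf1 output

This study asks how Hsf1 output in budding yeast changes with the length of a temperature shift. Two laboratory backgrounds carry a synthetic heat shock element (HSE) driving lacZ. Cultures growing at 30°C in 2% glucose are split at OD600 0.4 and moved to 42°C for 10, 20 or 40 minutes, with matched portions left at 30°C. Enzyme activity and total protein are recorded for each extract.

The first decision is whether one reporter is enough. Reporter choice becomes a problem when a construct validated with heat is used to judge other stresses. HSE-lacZ can detect peroxide while largely missing glucose starvation, and Hsp26-GFP and Btn2-GFP can show the opposite preference. Such work needs both types, each qualified for each stress, with no requirement that they agree.

Here every treatment is heat, applied to exponential cells. All three reporters respond strongly under those conditions, so we will proceed with HSE-lacZ alone.

1. We will confirm from the culture records that samples remained within OD600 0.2-0.8. Heat induction weakens at higher density, which could otherwise look like a difference between backgrounds.

2. We will express each reading as β-galactosidase activity per milligram of protein, using measurements within the linear range of the assay.

3. We will calculate fold induction as the specific activity of the heated portion divided by that of its 30°C partner, handled identically and harvested at the same time.

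4. We will inspect the 20-minute samples first for clear, reproducible induction. Experience with these reporters is mixed across laboratories, so this verifies that ours works in both backgrounds.

5. We will plot fold induction against duration, showing each independent culture, and compare backgrounds using log-transformed ratios with confidence intervals. Unheated activities will appear alongside, because a high baseline can shrink a ratio.

6. We will run a construct with mutated HSEs through the 20-minute shift. Loss of induction will support attributing the signal to Hsf1.

The conclusions will cover heat-induced reporter output in growing cells. That question gives us no reason to build tagged strains or to pilot additional stresses.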